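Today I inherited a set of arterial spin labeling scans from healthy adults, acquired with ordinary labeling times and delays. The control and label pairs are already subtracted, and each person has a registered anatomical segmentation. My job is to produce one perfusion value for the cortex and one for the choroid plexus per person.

Cerebrospinal fluid carries labeled water even at ordinary delays. If I unmix only gray and white matter, that signal will lift my cortical values by some 10% and my plexus values by some 30%. So I will fit each 5×5 patch of difference signal as a weighted sum of gray, white and fluid fractions, then quantify the gray weight, checking that the plexus counts as gray. Those sizes are tentative, so I will compare fits with and without fluid. The fluid weight also captures arteries and cannot tell me about exchange.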